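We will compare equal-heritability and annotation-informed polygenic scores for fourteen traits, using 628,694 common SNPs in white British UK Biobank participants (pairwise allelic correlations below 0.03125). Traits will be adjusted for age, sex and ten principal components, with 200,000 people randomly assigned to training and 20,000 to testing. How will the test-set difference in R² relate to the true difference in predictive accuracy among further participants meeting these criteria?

The test-set difference in R² should be an essentially unbiased estimate of the difference between these fitted scores in further eligible participants. The test set is a random sample of that population, plays no part in fitting or tuning, and is the same for both scores.

Residual population structure could undermine this if one score benefited from an association between ancestry and trait that was present in the test set but absent from the people we want to predict. Here those people meet the same criteria within the same cohort, so any such association would carry over to them and count towards their true predictive accuracy. Its contribution should also be small. The sample is restricted to white British participants, close relatives are excluded, ten principal components are removed, and both scores use the same SNPs, so much of what remains will cancel in the difference.

The remaining discrepancy will be sampling error. With 20,000 people, the standard error of each R² will be roughly 0.003 to 0.005 for values between 0.05 and 0.30, and that of the difference will be smaller because the scores are strongly correlated. We will estimate it by a paired jackknife over test individuals and report each trait's difference with a 95% interval. The observed difference will be read directly as the expected gain or loss in further such participants, within that interval.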